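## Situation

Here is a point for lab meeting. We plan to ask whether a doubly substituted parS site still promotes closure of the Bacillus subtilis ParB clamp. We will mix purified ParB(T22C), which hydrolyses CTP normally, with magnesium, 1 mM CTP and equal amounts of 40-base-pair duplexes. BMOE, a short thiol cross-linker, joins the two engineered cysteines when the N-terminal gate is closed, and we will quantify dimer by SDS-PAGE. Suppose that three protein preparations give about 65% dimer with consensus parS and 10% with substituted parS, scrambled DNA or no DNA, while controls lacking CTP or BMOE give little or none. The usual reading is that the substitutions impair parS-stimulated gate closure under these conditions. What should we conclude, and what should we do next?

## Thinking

Your reading depends on the dimer band reporting gate closure and on the duplex sequence being the meaningful difference between tubes, so I tried a few ways of breaking those assumptions.

BMOE traps cysteines that come close together, and could therefore capture chance encounters or transiently closed gates. That may contribute to the 10% background, but it cannot explain 65% appearing only with consensus parS and CTP. The control without BMOE also rules out appreciable pre-existing disulfide dimer. The cysteine substitution might perturb ParB, yet the same protein is in every tube, hydrolyses CTP normally and responds strongly to the consensus site.

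CTP is consumed as well as bound, so depletion could distort a long incubation. However, ParB hydrolyses it slowly, and 1 mM is a large excess at ordinary protein concentrations. Depletion should also affect the most stimulated reaction first, which would narrow your difference. DNA can bind some magnesium, but equal amounts of equally long duplexes should do so alike.

The short duplexes have open ends, so closed clamps can slide off. That would matter if you were measuring retention on DNA, but you are cross-linking the protein gate, which can be trapped after it leaves. It also frees each site to act repeatedly, giving a weak site more opportunity to show activity. Finally, parS is palindromic and its strands can form hairpins, but the consensus duplex works, and nothing here suggests that two substitutions would selectively ruin annealing.

None of these overturns the interpretation. With three preparations agreeing, I am confident that the substitutions impair parS-stimulated gate closure under these conditions, leaving no detectable stimulation above scrambled DNA or no DNA. The result does not distinguish weaker binding from a failure to trigger closure after binding, but your claim does not require that distinction.

Present the conclusion as you have worded it, with the individual values from the three preparations, and go on to the next stage of the project using the substituted site as closure-defective in this assay. No additional control is needed.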